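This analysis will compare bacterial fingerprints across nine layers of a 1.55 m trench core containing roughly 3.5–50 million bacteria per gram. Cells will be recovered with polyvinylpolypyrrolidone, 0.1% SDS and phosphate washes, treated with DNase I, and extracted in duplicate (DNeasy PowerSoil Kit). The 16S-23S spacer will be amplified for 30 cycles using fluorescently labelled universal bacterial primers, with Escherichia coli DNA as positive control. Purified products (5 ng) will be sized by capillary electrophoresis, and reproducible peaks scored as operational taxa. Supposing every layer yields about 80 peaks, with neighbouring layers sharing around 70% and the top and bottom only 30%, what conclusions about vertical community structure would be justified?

Each peak records a spacer length amplified from any bacterial DNA in the reaction, so reagent DNA could contribute alongside sediment DNA. The E. coli control would not reveal this, and using 5 ng of every product hides differences in starting template.

The scale matters, however. Assuming roughly a gram is processed, even the poorest layer, with 10% recovery and a few percent of the extract per reaction, would supply around ten thousand genomes. Reagent background is typically nearer tens to hundreds of copies. It might add a minor peak, but recovery would have to be far worse for it to shape an 80-peak profile at 30 cycles. If the community were actually uniform, the layers should look alike, with a common contaminant adding further shared peaks. Producing the observed gradient would require contaminants to replace most of the signal towards one end of the core, which is unlikely at these cell densities. An extraction blank and a no-template reaction would be inexpensive confirmation.

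The other concern is how faithfully peaks represent taxa. Unrelated bacteria can share a spacer length, one genome can give several lengths, and rare or poorly recovered organisms go unseen. These effects limit claims about richness, but would not readily create orderly turnover among identically processed layers. DNase treatment also reduces the contribution of extracellular DNA from past communities.

The justified conclusion is that the detectable bacterial community is vertically structured, with neighbouring layers resembling each other and substantial turnover accumulating between the top and bottom of this core. About 80 peaks throughout indicates similar fingerprint richness, although true species richness could still differ. The percentages describe shared operational taxa, and do not establish their identities, their activity or the cause of the gradient.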